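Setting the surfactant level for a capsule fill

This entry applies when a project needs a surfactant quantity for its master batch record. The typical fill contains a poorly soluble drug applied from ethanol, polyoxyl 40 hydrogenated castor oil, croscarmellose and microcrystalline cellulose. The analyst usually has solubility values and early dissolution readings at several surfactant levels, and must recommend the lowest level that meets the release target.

1. Settle when the cellulose goes in before choosing a level. Drying it with the drug solution can raise or lower the release rate relative to a dry blend, and a slowed batch may barely respond to surfactant.
2. Dissolve one part drug and 0.25–0.75 parts surfactant in minimal ethanol, then knead into 2.5 parts croscarmellose only. This deposits the drug on the swelling carrier.
3. Dry for one day at 40 °C and collect the 0.3–0.85 mm fraction, so that granule size does not confound comparisons.
4. Add dry cellulose until Carr's index is near 20% or below, so that the powder fills evenly.
5. Test dissolution beside a dry blend and an identical formula dried with its cellulose and sieved alike. This check is required because the procedure is supported only for ezetimibe and experience elsewhere is mixed.
6. Using the fastest route, record the lowest surfactant level that meets the early release target. Do not substitute solubility or crystallinity values, since both can look excellent in a slow batch.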